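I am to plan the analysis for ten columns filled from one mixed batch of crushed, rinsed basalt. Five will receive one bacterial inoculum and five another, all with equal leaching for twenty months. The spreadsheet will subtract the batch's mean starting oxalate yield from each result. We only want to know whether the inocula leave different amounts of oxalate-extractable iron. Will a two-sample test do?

I notice a processed baseline, and those can carry enough signal to hide a gain. Fresh basalt can out-yield weathered basalt, probably because leaching removes surfaces made reactive by crushing. My corrected values may well be negative, and would not measure secondary phases.

To mislead me, though, that baseline must survive into the answer. The same number comes off all ten equally leached columns, so it changes neither the difference between groups nor the scatter within them.

I will keep the spreadsheet as planned, run the two-sample test with columns as replicates, and report the difference in oxalate-extractable iron with its confidence interval.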